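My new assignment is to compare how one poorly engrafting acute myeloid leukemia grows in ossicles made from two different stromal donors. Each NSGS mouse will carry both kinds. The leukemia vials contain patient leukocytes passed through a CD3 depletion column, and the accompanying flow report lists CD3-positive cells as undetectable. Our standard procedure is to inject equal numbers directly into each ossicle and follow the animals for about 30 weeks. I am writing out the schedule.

Is there any reason to avoid direct injection here? It becomes risky when unsorted, weakly engrafting AML goes into an ossicle or bone with only brief OKT3 pretreatment to restrain its T cells. They can then expand and cause graft-versus-host disease before the leukemia establishes, and intravenous delivery is the better choice.

These vials, however, have been physically depleted of T cells, and flow cytometry confirms it. I am not depending on antibody-treated cells being cleared inside the mouse. The cause of that problem is absent, so I will use our standard procedure, which also gives each ossicle a known starting dose.

1. I will allow both sets of ossicles 4–8 weeks to develop and record which donor's implant sits at each position.
2. I will thaw and count the depleted cells, then inject our usual dose equally into each ossicle. A few mice without ossicles will receive cells intravenously as a reference for growth without a human niche.
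3. I will weigh and examine the animals regularly. About once a month, I will stain blood for human CD45, CD33, CD34, CD14 and CD3.
4. I will call engraftment at 1% or more human CD45-positive cells expressing CD33, CD34 or CD14. I will record CD3 separately, with 1% or more prompting closer welfare checks.
5. I will harvest around week 30, or earlier if a humane endpoint is reached. Every ossicle will be analyzed by itself, apart from mouse marrow. An empty blood sample will not count as failure, since small grafts stay mostly in ossicles.
6. I will confirm the patient's mutations in sorted blasts and compare variant allele frequencies between the input and replicate animals.

This leukemia might still fail to grow. Evidence on delivery routes is modest and laboratories do not all agree, so the routine CD3 stain will be my check that the preparation behaves as expected. The injection plan stands.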